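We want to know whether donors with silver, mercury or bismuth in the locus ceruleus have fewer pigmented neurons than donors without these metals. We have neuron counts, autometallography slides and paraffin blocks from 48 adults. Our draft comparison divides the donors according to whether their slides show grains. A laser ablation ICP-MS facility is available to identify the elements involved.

A hasty comparison would place many metal-bearing donors in the reference group, which could hide or distort a difference in neuron counts.

To see why, write the total metal as T = R + U, where R is reactive inorganic deposit and U is everything the stain cannot develop. Grains appear when R exceeds a tiny threshold. Ablation registers metal when T exceeds roughly 0.05–0.8 µg/g. An absence of grains therefore limits R but says nothing about U. Conversely, a little R can produce grains while T remains too low to map.

In this nucleus, allow for half or more of unstained donors to show metal, chiefly silver. That expectation rests on thin evidence, and the chemical explanation is inferred, so measure the fraction yourself while building the groups.

1. Stain and ablate adjacent sections from all 48 donors, comparing the same side. Include a known positive and a counterstain-only section, and record the percentage of neurons with ten or more grains.
2. Map silver-107, mercury-201, bismuth-209 and phosphorus, using 7 µm sections and a 50 µm spot.
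3. Score the maps without seeing stain scores or neuron counts. Set thresholds from blanks and surrounding tissue, require an anatomical pattern, and discount cut edges. Verify doubtful silver with silver-109 and processing blanks.
4. Tabulate the four combinations of results. Divide the ablation-only count by all unstained donors and attach a binomial interval. This estimates how much of the draft reference group was misassigned.
5. Compare neuron counts between donors positive by either technique and donors negative by both. Label the latter "metal undetected", and expect that group to be small.
6. Before interpreting any grains as silver, restain an adjacent section after potassium cyanide treatment, following cyanide safety procedures. Loss supports silver, while persistence points to mercury or bismuth.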